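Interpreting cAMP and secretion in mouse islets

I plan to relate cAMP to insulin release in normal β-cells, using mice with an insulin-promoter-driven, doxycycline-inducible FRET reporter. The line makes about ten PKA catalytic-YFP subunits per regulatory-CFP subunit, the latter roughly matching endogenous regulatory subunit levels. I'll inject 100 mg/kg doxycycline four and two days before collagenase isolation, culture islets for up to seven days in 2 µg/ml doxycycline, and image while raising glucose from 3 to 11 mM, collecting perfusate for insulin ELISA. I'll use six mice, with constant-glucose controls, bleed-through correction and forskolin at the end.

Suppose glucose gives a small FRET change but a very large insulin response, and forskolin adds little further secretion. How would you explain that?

The likeliest explanation is that the reporter has switched PKA on independently of cAMP, so these islets no longer represent normal β-cells.

Each regulatory subunit restrains one catalytic subunit. Taking the endogenous regulatory pool as one unit, you have roughly two units of regulatory subunit against ten of catalytic-YFP, plus the native kinase. Compensatory increases in regulatory subunits and the inhibitor PKI may absorb some excess, but much will probably remain free and active throughout induction.

PKA strongly amplifies calcium-triggered exocytosis. Secretion can therefore stay modest at 3 mM glucose and surge when 11 mM triggers calcium entry, with little need for cAMP to rise. Forskolin adds little because PKA's targets are already heavily phosphorylated, although Epac could still contribute. The FRET change may be small because excess catalytic subunit favours reassociation with regulatory-CFP, while unpaired YFP adds background. You cannot infer that a tiny cAMP rise drives massive secretion, or that cAMP is normally unimportant.

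Your constant-glucose controls carry the same excess kinase, and bleed-through correction only addresses the optics. Compare induced islets with doxycycline-treated non-transgenic islets, measuring secretion and PKA substrate phosphorylation at low glucose. I would expect higher basal phosphorylation and exaggerated glucose-stimulated release in the reporter line. For your original question, use a sensor without catalytic activity, such as an Epac-based one, and confirm that it leaves secretion unchanged.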